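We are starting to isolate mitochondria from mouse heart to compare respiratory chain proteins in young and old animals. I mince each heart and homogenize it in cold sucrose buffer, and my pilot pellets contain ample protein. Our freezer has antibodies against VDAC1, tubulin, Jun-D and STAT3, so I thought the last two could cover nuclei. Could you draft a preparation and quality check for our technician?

The most important change is to order a histone H3 antibody and use it as your nuclear marker. Jun-D and its relative c-Jun are found in the mitochondria of some human cells, including HepG2, even when H3 is undetectable. STAT3 has also been reported in mitochondria. With your present antibodies, a good isolation could look just like a contaminated one.

The Jun evidence may not carry over to mouse heart, since the behavior may vary with cell type. Relying on a structural chromatin protein spares you that assumption.

Give your technician this plan.

1. Clear nuclei from the homogenate for 7 minutes at roughly 720 × g. Save this pellet as the positive control.
2. Draw off the upper 70% of the liquid, leaving the rest behind. Centrifuge it for 12 minutes at 10,000 × g to collect mitochondria, and retain the supernatant as cytosol.
3. Measure protein and load matching amounts of each fraction, in the range of 15–20 µg.
4. Keep the dye front within the gel and choose a 0.2 µm membrane if available. At around 17 kDa, H3 is easily lost.
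5. Detect H3, VDAC1 and tubulin. If the nuclear control lacks a strong H3 band, fix the blot before interpreting it.
6. Pass mitochondrial fractions that show VDAC1 enrichment, weak tubulin and no more than a trace of H3 after a long exposure. Jun-D or STAT3 in such a fraction is no reason to fail it.
7. Where H3 is plainly present, repeat the clearing spin or use milder homogenization.

Should you later want a different nuclear marker, validate it beside H3 in hearts of both ages. Endoplasmic reticulum and other organelles need their own markers. Any claim that Jun-D really resides in heart mitochondria would also need independent support, such as immunogold counts against a secondary-only control.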